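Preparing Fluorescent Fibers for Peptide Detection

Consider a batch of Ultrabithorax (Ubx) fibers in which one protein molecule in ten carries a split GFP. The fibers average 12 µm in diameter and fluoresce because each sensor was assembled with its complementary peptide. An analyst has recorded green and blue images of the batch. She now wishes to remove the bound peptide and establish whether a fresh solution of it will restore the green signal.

Removing peptide exposes a pocket bordered by negatively charged residues. When acid-treated fibers are neutralized at low ionic strength, this border is thought to adhere to the positively charged Ubx and obstruct the site. A low-salt acid strip can therefore darken fibers permanently. GFP's small net charge gives no warning, and detergents alone do not help.

The attraction is suppressed by including 1.0–1.25 M NaCl in both the stripping and refolding solutions. Rebinding remains negligible at 0.5 M, whereas at 1.5 M residual fluorescence masks it, possibly because old peptide is trapped.

In the simplest procedure, fibers are stripped in 100 mM glycine-HCl (pH 2.0) and washed three times in 100 mM sodium phosphate (pH 8.0), both containing 1.25 M NaCl. They are then held overnight at 25°C with 120 µM peptide in 100 mM sodium phosphate and 0.5 M NaCl (pH 8.0). Green intensity is normalized to diameter and blue dityrosine fluorescence, then to untreated fibers.

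Because this range rests on a single sensor, it should be confirmed against controls given no peptide.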